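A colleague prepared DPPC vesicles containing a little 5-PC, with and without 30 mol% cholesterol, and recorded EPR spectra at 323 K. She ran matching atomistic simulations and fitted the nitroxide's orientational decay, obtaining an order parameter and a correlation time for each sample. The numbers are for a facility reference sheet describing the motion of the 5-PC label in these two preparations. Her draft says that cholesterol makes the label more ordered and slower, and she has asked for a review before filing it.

Her approach is appropriate. Trouble arises when a label's behaviour is used to describe the unlabelled lipids around it. In simulated fluid DPPC, cholesterol can roughly double a carbon-5 nitroxide's correlation time while the corresponding host segment gains order and keeps nearly the same time. Calculating a time from order alone, through a cone model with fixed diffusion, also misleads by predicting faster host relaxation.

This sheet, however, describes the label itself, and she fitted its time directly. Nothing is being transferred to the host, so she can finish with the ordinary probe analysis.

1. Confirm that the axis u is the normalised cross product of the nitroxide's two N–C bonds. This approximates the magnetic axis that dominates the line shape.

2. For each preparation, calculate C(t) = ⟨P2(u(0)·u(t))⟩, with P2(x) = (3x² − 1)/2. Average over all labels and time origins in the equilibrated trajectory.

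3. Make sure each curve reaches a plateau. If it is still falling, extend the run, because slow decay can be mistaken for order.

4. Fit C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². List S as the order parameter and wτ1 + (1 − w)τ2 as the effective time.

5. Predict the spectra from the trajectories, adding probes until the line shapes stop changing, and overlay them on the recorded spectra. Cholesterol's reported effects vary between laboratories, so this is her check that the simulated slowdown applies to these samples.

6. State the label position, composition, temperature and force field. The values should not be assumed to cover gel-phase samples or labels at other positions.

If the curves level off and the spectra agree, she can file the sheet with her conclusion as written. It needs no host analysis, NMR measurement or correction factor.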